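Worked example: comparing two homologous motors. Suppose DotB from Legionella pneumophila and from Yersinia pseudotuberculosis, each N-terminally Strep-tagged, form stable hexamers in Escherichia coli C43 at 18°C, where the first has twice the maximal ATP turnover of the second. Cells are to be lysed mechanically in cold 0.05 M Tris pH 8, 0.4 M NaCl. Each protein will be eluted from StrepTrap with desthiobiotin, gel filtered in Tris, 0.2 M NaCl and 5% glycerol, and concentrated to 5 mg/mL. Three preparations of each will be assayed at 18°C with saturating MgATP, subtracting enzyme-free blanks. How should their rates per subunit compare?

The obvious expectation is that Legionella DotB will hydrolyse ATP about twice as fast per subunit as Yersinia DotB. With saturating MgATP, each enzyme runs at its maximal rate, so differences in ATP affinity drop out. Both are hexamers, so expressing turnover per subunit leaves the ratio unchanged. The assay is also at 18°C, the temperature at which the twofold difference applies.

What could undo this is loss of activity during purification. A rate per subunit counts all the protein present, whether it works or not. If half of the Legionella enzyme were inactivated while the Yersinia enzyme survived intact, the two would appear equally fast. An equal fractional loss from both would lower the absolute rates but preserve the ratio. The damage would therefore have to be both substantial and selective.

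Nothing in this procedure makes that likely. Cold mechanical lysis in Tris at pH 8 is routine for soluble ATPases, and 0.2 to 0.4 M NaCl is a moderate salt concentration. Desthiobiotin releases the protein by competing for the resin, with no acid, denaturant or refolding step. Gel filtration separates hexamers from large aggregates and free subunits, glycerol tends to stabilise proteins, and 5 mg/mL is an ordinary stock concentration. The tags are already present on the proteins whose turnover was specified, so they introduce no new difference. Any magnesium or nucleotide lost along the way is supplied in the assay, and three preparations of each would expose an occasional bad batch.

The straightforward expectation holds. After subtracting the blanks for background phosphate and spontaneous hydrolysis, and dividing the initial rates by subunit concentration, **the Legionella enzyme should be about twice as fast as the Yersinia enzyme**, with some scatter between preparations.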